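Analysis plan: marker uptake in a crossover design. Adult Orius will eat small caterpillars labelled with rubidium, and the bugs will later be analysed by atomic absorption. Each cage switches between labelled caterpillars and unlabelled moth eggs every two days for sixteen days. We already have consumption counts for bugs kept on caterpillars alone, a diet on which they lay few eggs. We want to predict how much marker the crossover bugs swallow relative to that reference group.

The conventional prediction is half the reference intake, because caterpillars are present half the time. Its flaw is that the reference bugs are chronically underfed. Bugs coming off moth eggs can largely wait out two days, apparently on reserves, even when caterpillars are the only food.

We will therefore predict relative intake as r × f. Here f is the fraction of time with caterpillars, and r is consumption per caterpillar period divided by reference consumption over the same interval. A provisional r of 0.3 gives 0.3 × 0.5 = 0.15. Marker ingestion should also be near 15%, provided both groups drain their prey equally completely.

Because that starting value has narrow support, a pilot lasting several cycles will replace it. All cages will receive the same surplus of larvae, and half the crossover cages will start on each food. At every change we will count survivors, record bug deaths and correct for losses in predator-free cages. Low rubidium readings will be compared with measured consumption before we attribute them to faster excretion.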